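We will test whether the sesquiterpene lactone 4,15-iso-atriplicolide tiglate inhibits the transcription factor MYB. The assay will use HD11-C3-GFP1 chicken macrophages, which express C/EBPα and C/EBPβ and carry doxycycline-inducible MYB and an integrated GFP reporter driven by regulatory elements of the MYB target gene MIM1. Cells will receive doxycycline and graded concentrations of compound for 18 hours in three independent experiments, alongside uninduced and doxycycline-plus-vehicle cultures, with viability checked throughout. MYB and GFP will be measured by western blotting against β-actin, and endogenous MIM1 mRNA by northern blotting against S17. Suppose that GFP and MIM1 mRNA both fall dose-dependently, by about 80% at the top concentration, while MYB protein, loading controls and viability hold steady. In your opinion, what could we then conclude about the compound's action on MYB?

Let's draw what sits between MYB and our readout. A reporter measures one transcription factor cleanly when that factor is the only required input the compound can affect. We therefore need everything else at these regulatory elements to be indifferent to treatment.

MIM1 gives us no such assurance. It is switched on by MYB cooperating with C/EBP proteins and the coactivator p300, and these macrophages support the assay because they supply C/EBPα and C/EBPβ. Disabling that partner could easily remove 80% of the output while leaving MYB fully functional. The chemistry makes this a serious alternative, since sesquiterpene lactones of this kind react with cysteines, and the related helenalin acetate inhibits C/EBPβ. GFP and endogenous MIM1 share the same dependence, so their agreement excludes a GFP artefact without identifying the target. Uninduced cells help little, because their signal is already low.

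Could we simply be poisoning the cells or blocking doxycycline induction? Steady viability and loading controls argue against gross toxicity, and steady MYB shows that induction works, so neither plausibly explains the fall.

We could conclude that the compound inhibits MYB–C/EBP-dependent MIM1 expression without lowering MYB abundance, but we could not conclude that it inhibits MYB itself. C/EBPβ or its cooperation with p300 is at least as plausible a target. To separate them, we would run the same doses in cells lacking these C/EBPs, testing MYB on a reporter with only MYB sites, and each C/EBP on a C/EBP reporter without MYB. We would also ask whether extra C/EBPβ rescues MIM1.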